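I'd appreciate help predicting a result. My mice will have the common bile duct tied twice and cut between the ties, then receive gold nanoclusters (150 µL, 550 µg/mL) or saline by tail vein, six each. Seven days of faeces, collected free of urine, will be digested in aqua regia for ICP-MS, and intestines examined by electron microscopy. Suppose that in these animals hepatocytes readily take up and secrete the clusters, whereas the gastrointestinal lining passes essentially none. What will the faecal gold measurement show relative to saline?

Injected gold has two main routes into faeces: through bile or across the gut wall. You have stipulated that the second is negligible, so the question is whether bile still reaches the intestine. A failed obstruction would let liver-derived gold masquerade as intestinal secretion, but two ties with a cut between them leave no continuous duct, and reconnection within seven days is unlikely. A leaking stump would drain into the peritoneum. Jaundice and a distended biliary tree at necropsy will confirm the obstruction.

Mice could also swallow a little urinary gold while grooming, even with clean faecal collection. Each receives 82.5 µg, so swallowing 0.1%, as a rough illustration, would contribute about 80 ng. ICP-MS could detect that, but it would be tiny beside the micrograms expected from a working excretory route.

Expect faecal gold at or close to the saline background, with at most a trace excess. However readily hepatocytes secrete the clusters, that gold will remain in the liver and obstructed bile or return to the blood, leaving in urine if the clusters are small enough. Electron microscopy should likewise show essentially no clusters crossing the intestinal epithelium.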